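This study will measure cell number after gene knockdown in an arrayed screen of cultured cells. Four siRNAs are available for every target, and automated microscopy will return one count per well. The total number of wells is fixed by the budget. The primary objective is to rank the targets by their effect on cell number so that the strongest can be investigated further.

Allocation. Each target will receive one equimolar pool of its four siRNAs, totaling 20 nM, in two independent replicates. Averaging separately screened siRNAs would consume four times the wells without necessarily improving reproducibility. If the duplicates agree, all remaining capacity will go to new sequences, beginning with the highest-ranked targets, because repetition cannot remove the dominant error of sequence-specific bias.

Scoring. We will compute y = log2(count + 1) and z = (y − median)/(1.4826 × median absolute deviation), taking both statistics from the same plate's library wells. This presumes that most targets have little effect. The mean of the two z values will determine rank. Validation will require different siRNAs in individual wells.

Design check. Evidence on pooling is limited and differs between laboratories. A subset will therefore be screened pooled and singly, with equal replication. Each format's scores will be correlated with a reference averaged from a second vendor's independent siRNAs. Correlations are likely to be low, so we will bootstrap their difference over genes and abandon pools only if singles are clearly superior.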